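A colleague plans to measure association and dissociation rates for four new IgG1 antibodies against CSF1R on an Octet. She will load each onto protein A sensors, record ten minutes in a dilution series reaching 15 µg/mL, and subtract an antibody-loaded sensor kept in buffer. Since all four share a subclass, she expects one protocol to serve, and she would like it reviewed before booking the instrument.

The plan needs a screen of all four, because antibodies sharing a subclass and target can behave differently. Some detach from protein A faster when bound to antigen, which buffer subtraction misses, and ten minutes may show only a deceptive plateau. She should watch equally loaded sensors for two hours in 15 µg/mL CSF1R, unrelated protein and buffer, including an unrelated antibody in CSF1R. A pair is affected when its raw trace alone sinks faster than the reference. She should keep her protocol for those that pass and couple the others covalently, checking that their traces stop sinking.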